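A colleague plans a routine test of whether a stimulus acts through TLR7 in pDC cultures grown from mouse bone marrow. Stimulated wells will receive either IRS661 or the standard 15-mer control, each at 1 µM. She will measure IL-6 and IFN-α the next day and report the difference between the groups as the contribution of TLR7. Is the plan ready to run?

The control needs changing first. In C57BL/6 cultures, 1 µM of that 15-mer induces strong IL-6 and some IFN-α unaided. It also boosts IL-6 responses to influenza or polyU while hardly moving agonist-driven IFN-α. Her IL-6 difference could therefore partly reflect stimulation by the control.

She should start with an equimolar, fully phosphorothioated IRS661 scramble, although its inertness cannot be taken for granted. She should compare it with vehicle and the 15-mer in her cells at 1 µM, with and without stimulus, for 24 hours, and keep it only if every readout matches vehicle.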